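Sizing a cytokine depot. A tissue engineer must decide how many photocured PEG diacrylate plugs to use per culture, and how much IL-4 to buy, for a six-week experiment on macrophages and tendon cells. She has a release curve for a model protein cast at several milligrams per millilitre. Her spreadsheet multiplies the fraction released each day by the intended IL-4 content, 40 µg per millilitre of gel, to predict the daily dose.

This calculation can overstate delivery fiftyfold or more. Photocuring appears to damage or immobilise a limited mass of protein, which is negligible at milligram loadings but nearly the entire dose at microgram loadings. Sizing must start from the real cytokine, introduced after polymerisation.

Empty plugs are cured from 10% PEGDA with 5% 3-sulfopropyl acrylate potassium salt. This anionic monomer attracts cationic IL-4 and extends delivery from days to weeks. The plugs are washed for five days, sterilised, rinsed, and incubated for 24 hours at 37 °C in five times their cast volume of 2 µg/mL IL-4. Each 100 µL plug thus requires 1 µg, which sets the initial order.

Pilot plugs are then sampled on the intended feeding schedule. A first estimate of plug number is the target concentration times culture volume, divided by the mass one plug releases in its weakest interval. That estimate must be confirmed, along with the early peak and the activity of late samples. Evidence is confined to IL-4 in vitro and cannot establish an implant dose.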